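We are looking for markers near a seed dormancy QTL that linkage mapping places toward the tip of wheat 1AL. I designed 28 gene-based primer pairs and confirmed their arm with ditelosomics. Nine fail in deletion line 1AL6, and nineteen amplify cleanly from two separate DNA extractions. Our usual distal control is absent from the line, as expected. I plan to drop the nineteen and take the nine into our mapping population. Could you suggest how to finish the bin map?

Keep the nineteen for now. Although 1AL6 nominally breaks at 0.56, it retains some markers from the 0.61–1.00 bin, so you could be discarding your closest ones. PCR detects a sequence even if it survives somewhere other than the shortened arm. A second extraction cannot reveal that, and your single control may simply be among the sequences that were lost.

1. Run all 28, plus several well-spaced distal controls, on 1AL3 (0.61) and 1AL1 (0.17).
2. Check that whatever 1AL3 lacks is also missing from the lines with shorter arms. If a line reproducibly fails for several markers, disregard its breakpoint and look up its other recorded aberrations.
3. Assign markers present in both new lines to centromere–0.17, those in 1AL3 only to 0.17–0.61, and those in neither to 0.61–1.00.
4. Look for broad agreement with linkage or syntenic order.

Your nine are probably distal, but do not assume they form a contiguous block. The evidence is limited and does not establish how other seed lots behave, so step 2 will show you what yours does.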